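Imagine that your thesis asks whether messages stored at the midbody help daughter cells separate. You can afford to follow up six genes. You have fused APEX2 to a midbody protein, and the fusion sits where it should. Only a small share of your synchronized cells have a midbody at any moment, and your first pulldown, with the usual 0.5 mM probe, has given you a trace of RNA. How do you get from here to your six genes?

Your shortlist is largely decided at the bench, so go back and collect more RNA from the right place. That half-millimolar dose was borrowed from protein work, and for RNA it is limiting. Use five millimolar biotin-aniline. Would five millimolar biotin-phenol do? No, because you would also collect much more RNA from elsewhere. Aniline stays local, perhaps because its radicals are quenched sooner.

Soak the cells for thirty minutes at 37°C, add one millimolar peroxide, and count ten seconds. Quench three times with ascorbate, azide and Trolox, extract at once, treat with DNase and pull down on streptavidin. Nobody has shown that five is the optimum, so try both doses of biotin-aniline. By RT-qPCR, you want more target and an undiminished ratio of target recovery to that of a distant transcript.

Now, the midbody is open to the cytosol. Leaving out peroxide tells you only what got labeled. To learn what is concentrated there, sequence cytosolic APEX2 cells treated identically. Then see your candidates by single-molecule FISH before committing to six.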